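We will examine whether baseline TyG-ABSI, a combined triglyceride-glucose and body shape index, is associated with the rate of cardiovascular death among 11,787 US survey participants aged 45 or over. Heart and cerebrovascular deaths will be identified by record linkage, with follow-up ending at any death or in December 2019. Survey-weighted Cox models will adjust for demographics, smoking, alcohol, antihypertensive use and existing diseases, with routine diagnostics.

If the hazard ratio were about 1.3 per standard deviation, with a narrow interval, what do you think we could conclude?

The hazard ratio responds to whether, among people still alive at each moment, those who die of cardiovascular causes had higher baseline scores than comparable survivors. Other deaths remove people from that comparison, which might seem to distort it. However, censoring them is the correct way to estimate a cause-specific rate. If the index affected only other deaths, the expected cardiovascular ratio would be about 1. Selective survival could shift this, but reaching 1.3 would require strong hidden selection, and losing frail, high-scoring people early would more probably weaken the association. Competing deaths matter chiefly when converting rates into absolute probabilities.

The index itself responds to glucose, triglycerides and waist size relative to weight and height. Diabetes, inactivity or muscle loss could therefore supply some of the signal even if the index had no causal role. That is plausible, but it limits the explanation without removing the association.

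The supported conclusion is that each standard deviation higher TyG-ABSI is associated with a roughly 30% higher rate of cardiovascular death among those still alive, after the stated adjustments. It does not establish a 30% higher cumulative probability, which requires a cumulative incidence analysis, or show that lowering the index would prevent deaths.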